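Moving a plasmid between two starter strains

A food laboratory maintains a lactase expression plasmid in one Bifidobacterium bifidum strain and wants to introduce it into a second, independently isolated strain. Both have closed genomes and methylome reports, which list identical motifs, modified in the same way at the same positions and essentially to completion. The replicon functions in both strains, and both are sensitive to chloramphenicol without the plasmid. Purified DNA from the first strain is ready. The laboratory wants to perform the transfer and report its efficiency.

Methylome reports arise from sequencing methods that detect modified bases in native DNA. Recurring modifications reveal the motifs marked by a strain's methyltransferases, and a plasmid replicating in that strain acquires the same marks.

These reports matter because a shared species name does not guarantee a shared pattern. A mismatched donor can leave restriction sites exposed and may add targets for enzymes that cut methylated DNA. Its plasmid can then transform worse than unmethylated DNA, which is why dam⁻ dcm⁻ E. coli is the default host when compatibility is unknown.

Here the two patterns have been measured and they agree. The recipient should treat the incoming plasmid as its own DNA, so the laboratory can proceed with the preparation in hand.

1. Culture the recipient anaerobically in MRS containing cysteine and 0.2 M sucrose until the OD600 reaches 0.3–0.4.
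2. Cool the cells, give them two washes in cold 10% glycerol, and resuspend them in one seventy-fifth of the culture volume.
3. Combine 250 ng of plasmid with 100 µL of suspension and keep it on ice for 15 minutes. Prepare three such samples and a control without DNA.
4. Deliver a pulse of about 5 ms in a 1 mm cuvette, with 1.5 kV as the initial setting.
5. Allow 2.5 hours of anaerobic recovery at 37°C in 0.9 mL of broth.
6. Spread a known fraction on agar containing 10 µg/mL chloramphenicol, and count colonies after two to three days of anaerobic incubation.

For each replicate, efficiency in transformants per microgram equals colonies ÷ (micrograms of DNA × fraction plated). Report the mean and spread, together with the DNA source, after checking that the control plate is clear. The growth and pulse conditions are not optimal for every strain and may need tuning, but no intermediate plasmid host is required.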